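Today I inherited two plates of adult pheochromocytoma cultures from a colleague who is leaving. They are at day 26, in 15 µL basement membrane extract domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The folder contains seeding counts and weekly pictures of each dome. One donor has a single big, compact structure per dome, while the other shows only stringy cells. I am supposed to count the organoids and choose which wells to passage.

I cannot judge either donor until I have looked beyond the domes. Organoids can arise out there from about day 14. The stringy cells are probably the internal web, and the big structure may be that web after contraction, so passaging it could mean leaving the real yield behind.

Before the next feed, I will take 4× scans across each whole well and through the gel, then repeat them weekly. I will keep three tallies with one size cutoff: outside organoids, organoid-like structures inside, and dense clusters. Clusters stay out of my figure for organoids per viable cell seeded. I must note that I lack baseline images of the outer floor.

For feeding, I will pipette by hand from an empty patch and examine what comes off. For passage, I will save the medium, rinse off outside organoids, and only then dissolve the dome, labelling clusters separately. A final scan will reveal what I missed.

This pattern is thinly documented, so my scans take precedence. The slower donor stays, because first passage can take nine weeks.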